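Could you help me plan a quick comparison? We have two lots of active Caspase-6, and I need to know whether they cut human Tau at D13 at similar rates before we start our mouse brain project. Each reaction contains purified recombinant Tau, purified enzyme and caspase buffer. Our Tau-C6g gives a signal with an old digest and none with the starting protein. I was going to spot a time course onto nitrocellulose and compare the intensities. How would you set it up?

Your dot blot suits this job. Tau-C6g causes trouble in paraffin brain sections, where it binds an unidentified target even when its Tau epitope is missing. Tissue work therefore calls for a denaturing western with digested standards. Your tubes contain only two purified proteins, so there is no tissue component to confuse with the product. The antibody's tendency to miss cleaved brain-derived Tau does not apply either, because it does recognize the cleaved recombinant protein.

1. Prepare one Tau master mix for both lots. A reasonable starting point is 200 ng of Tau and 330 ng of Caspase-6 per time point. Set up three independent reactions for each lot.

2. Include Tau without enzyme, each enzyme without Tau, and buffer alone.

3. Incubate at 37°C and sample at zero, 15, 30, 60 and 240 minutes. Stop every sample the same way, for example with a caspase inhibitor. For time zero, inhibit the enzyme before adding Tau.

4. Spot equal volumes on one membrane. Add a twofold dilution series of your old digest to show where signal is proportional to the amount loaded.

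5. Let the spots dry, block the membrane, and incubate with Tau-C6g overnight at 4°C at your working dilution. Wash, apply the secondary, wash again, and image without saturation.

6. Confirm that the enzyme-only spots are near background, then subtract the Tau-only signal from each reaction. Dilute and repeat any samples above the linear range.

7. Plot corrected intensity against time and fit the early, straight portion. Divide one lot's mean slope by the other's to obtain their relative activity, and report the spread among replicates. If the curves have already flattened at 15 minutes, repeat with less enzyme or earlier samples.

You can read the rising signal as accumulation of D13-cleaved Tau and choose your lot on that basis.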